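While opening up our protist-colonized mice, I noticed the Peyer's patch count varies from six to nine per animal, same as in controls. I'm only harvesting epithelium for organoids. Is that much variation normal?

Yes, that's normal. Mice typically have roughly six to twelve visible Peyer's patches along the small intestine, and littermates often differ by a few. The number is set before birth, so colonization can change their size and visibility but isn't expected to add new ones. Small, flat patches are also easy to miss. With the same range in your controls, there's nothing to follow up.

The count won't affect your organoids. Patches mostly stay behind with the underlying tissue during EDTA release, so you can leave them in for routine crypt cultures. If you're also saving fresh epithelium for RNA or flow, snip them out to reduce lymphocytes and follicle-associated epithelium. That's easiest before opening the gut, while they still bulge from the side opposite the mesentery.

A few things matter more for this harvest:

- Take the same segment from every mouse, measured from the pylorus or cecum, because organoids retain their regional identity.
- Wash the opened tissue in cold PBS until the supernatant is clear, since colonized mice can have extra mucus, and protists are plentiful toward the distal end.
- Plate equal crypt numbers, around 100 to 300 per 25 to 50 µL dome, so that yield differences don't look like growth differences.

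If you plan to compare tuft cells, fix a small adjacent piece now. The hyperplasia depends on IL-13 from immune cells and generally fades in culture, so that piece will be your record of the response in the animal.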